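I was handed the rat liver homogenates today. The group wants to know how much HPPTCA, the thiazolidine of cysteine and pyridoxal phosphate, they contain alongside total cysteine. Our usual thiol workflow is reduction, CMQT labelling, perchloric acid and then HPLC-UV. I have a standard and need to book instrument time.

My instinct is to ice the extracts and inject fast, but I'd see hardly any HPPTCA. Unused CMQT labels it slowly, and only once acid is present. I'll therefore give extracts and calibrators five hours at room temperature after acidifying, with no neutralization or cleanup, before spinning. In plasma, the peak then stays level for at least 48 hours. Cysteine barely shifts, so it won't warn me. Liver may differ, especially as its glutathione consumes CMQT, so I'll first inject one extract hourly and again tomorrow, then book runs on the plateau.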